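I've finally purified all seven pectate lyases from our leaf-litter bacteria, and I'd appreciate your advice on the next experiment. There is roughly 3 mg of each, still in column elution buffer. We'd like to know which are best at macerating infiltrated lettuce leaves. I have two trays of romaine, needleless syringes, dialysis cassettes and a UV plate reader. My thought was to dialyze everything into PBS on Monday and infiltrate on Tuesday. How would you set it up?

Spend Monday at the plate reader instead. Your seven may have quite different pH optima, and a lyase that destroys tissue in an afternoon at the right pH can barely mark it in a week at the wrong one. With PBS you would partly be ranking their liking for pH 7.4, and its phosphate would precipitate calcium besides.

Desalt a little of each protein. Make acetate, MES, Tris and glycine buffers at 50 mM, running from about pH 3.8 to 10, and let their ranges overlap so you can spot an effect of the buffer chemical. Include 0.2% polygalacturonate and 0.1 mM calcium chloride. In a UV-transparent plate, start 190 µL of each mixture with 10 µL of enzyme and read at 235 nm, blanking each buffer separately. Divide the slope per minute by 4.6 and by the liquid's path length in centimeters to get micromoles of product per milliliter per minute.

Now dialyze each enzyme into whichever buffer gave its highest rate. This is the choice that counts most. If a protein is unstable there, settle for the nearest pH it can stand. Keep the liquid from each last dialysis change, spin the samples, and check concentration and activity again.

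Bring them all to one concentration between 0.3 and 0.5 mg/mL, with the same calcium. Infiltrate each across the midrib from its saved dialysate, because acidic or alkaline buffer can damage lettuce by itself. If you see that, use weaker buffer or a gentler pH. Add a patch of inactivated enzyme, ideally a catalytic mutant, to show that the damage takes activity.

Look after five hours, then every day for up to seven, always against the paired control. Log softening apart from dry necrosis. Dilute if the leaders all collapse their patches, and reassay the laggards before giving up on them. Quote a pH with every placing.

I should add that the direct support is small and mostly judged by eye, with buffer ingredients changing along with pH. Run a shared-buffer set too, and you'll see the effect for yourself. If your curves nearly coincide, that set is enough, provided its pH suits them. Should you later target a process with a set pH, retest there on the actual material.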